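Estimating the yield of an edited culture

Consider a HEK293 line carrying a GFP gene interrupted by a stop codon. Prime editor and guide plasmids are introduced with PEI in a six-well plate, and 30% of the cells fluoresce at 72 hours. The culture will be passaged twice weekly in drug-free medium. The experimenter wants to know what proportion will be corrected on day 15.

Most people would predict 30% or slightly more, since daughters inherit the correction and some editor remains. Expect a decline instead. The most heavily transfected cells are probably both the best edited and the most damaged. If they lag by d doublings, a starting fraction p becomes p/[p + (1 − p)2^d], so one lost doubling takes 30% to about 18%. This explanation is inferred from limited evidence, and the loss must be measured locally.

1. Read fluorescence every third day until it levels off, and report the ratio of late to early values.
2. Sort the culture and allow recovery. Pair green cells 1:1 with dark cells in one dish and parental cells in another. Twelve days of steady proportions, while the original culture declines, implicates the transfection.
3. Try low-toxicity reagents, judging them on day 15.
4. If yield is still inadequate, integrate the guide and an editor-P2A-puromycin resistance cassette using piggyBac, and maintain selection. Replace the usual CMV promoter with CAG, which can improve integrated editing many times over.
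5. If few cells are green after a week of selection, confirm editor expression before changing guides.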